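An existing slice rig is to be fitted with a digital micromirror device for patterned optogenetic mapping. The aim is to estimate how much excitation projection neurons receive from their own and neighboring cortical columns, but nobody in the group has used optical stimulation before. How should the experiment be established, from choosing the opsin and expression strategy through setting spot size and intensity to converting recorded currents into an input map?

Use a soma-targeted opsin, such as ST-ChroME or soma-targeted CoChR, because ordinary ChR2 also fires passing axons and obscures where input originates. Express it in excitatory neurons using a Cre-dependent AAV and a suitable driver line, allowing three to four weeks. Inject widely enough to cover neighboring columns evenly, and label the projection neurons with retrobeads, preferably recording opsin-negative ones.

Start with a 470 nm LED, a 4x to 10x objective, 50 µm squares and 2 to 5 ms pulses. Measure irradiance across the field, then test roughly 1 to 20 mW/mm² while recording cell-attached from expressing neurons in each layer. Choose the lowest intensity giving one or two reliable spikes near the soma, and confirm that non-expressing cells don't fire. This calibration defines your resolution, so repeat it in every animal.

Record near −70 mV, stimulating nonadjacent sites about a second apart, with three to five repeats. Integrate baseline-subtracted charge over roughly 50 ms, excluding sites with direct photocurrent, which begins almost instantly and survives glutamate receptor blockers.

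Average the repeats, align maps to layers and column boundaries, and sum by column. Report each column's share of total input, remembering that slicing preferentially cuts distant connections. If expression proves too patchy, glutamate uncaging is an alternative, provided the micromirror device and optics tolerate UV. Uncaging also directly fires parvalbumin interneurons, which can stop nearby excitatory cells from spiking, so those maps may read low, unevenly across layers. You can check by mapping with and without halorhodopsin silencing of those interneurons around each flash.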